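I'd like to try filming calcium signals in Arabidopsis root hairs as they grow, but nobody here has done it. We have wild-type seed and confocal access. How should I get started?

Start by getting seed of an established cytosolic calcium reporter line, since dyes load poorly into plant cells and making your own line by floral dip takes months. I'd request GCaMP3, GCaMP6 or R-GECO1 under the UBQ10 promoter from ABRC, NASC or a lab that has published one. These are bright and simple to image. Choose the ratiometric YC3.6 if you need to compare tip gradients between genotypes. Check your local approval for transgenic plants, and practise mounting with wild type while you wait.

Surface-sterilise the seed, chill it at 4 °C for two days, and grow it vertically at 22 °C on half-strength MS with 1% sucrose and 1% agar, pH 5.7. Use seedlings at four to five days. The hard part is keeping hairs growing, because handling often stops them. Lay a seedling in a coverslip-bottomed dish with a little matching liquid medium, cover the root with a thin slab of the same agar, and leave it humid for a few hours. Then image newly formed hairs. If they keep stalling or bursting, grow the roots through a thin layer of gel directly on the coverslip.

For GCaMP, excite at 488 nm and collect around 500 to 550 nm; for R-GECO1, use 561 nm and 580 to 650 nm. Use a 40x water objective if available, minimal laser power and a pinhole of two to three Airy units. Take one frame every one to two seconds for ten minutes, with transmitted light alongside. Choose hairs lying parallel to the glass, and leave room ahead of the tip.

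Healthy hairs grow roughly 1 to 2 µm per minute, with tip calcium oscillating about every 20 to 40 seconds. A vacuole pushing into the tip usually means growth has stopped. In Fiji, a kymograph along the hair shows growth and calcium together. For traces, move the ROI with the tip. If you see no signal changes, add 1 mM ATP at the end to check that the reporter responds.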